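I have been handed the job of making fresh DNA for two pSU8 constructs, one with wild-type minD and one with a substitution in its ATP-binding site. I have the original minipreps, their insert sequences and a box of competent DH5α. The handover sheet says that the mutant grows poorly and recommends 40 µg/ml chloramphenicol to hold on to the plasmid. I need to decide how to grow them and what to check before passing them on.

My instinct is to select hard and watch for deletions, but that could enrich something I would never see in an insert read. With a burdensome gene in this vector, even 25 µg/ml can favour plasmids that have picked up IS10 just ahead of cat. DH5α may contain IS10 whatever its genotype says.

So the main change is the dose. I will use about 10 µg/ml from the transformation plates through to the final broth, going higher only if untransformed cells grow. I will avoid extra passages and save some original DNA.

Then I need to size the backbone, including in those originals, using enzymes that leave IS10 uncut. A shift from 2.3 to 3.6 kb with an unchanged insert is the warning, and both bands would mean a mixture. I would confirm by PCR and sequencing across the cat promoter, then restart from a clean clone.

A stable wild type cannot vouch for the mutant. The low dose is also only thinly tested, so I will digest both final batches.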